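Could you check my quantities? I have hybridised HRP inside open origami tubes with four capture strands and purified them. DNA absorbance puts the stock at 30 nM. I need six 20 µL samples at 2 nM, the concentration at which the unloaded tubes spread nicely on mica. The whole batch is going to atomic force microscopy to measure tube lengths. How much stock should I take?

Most people would dilute straight from the DNA concentration, and here that is right. It becomes unreliable when matching free HRP's catalytic rate, because open tubes can be fivefold or more weaker per origami, while well-loaded closed cages can be about tenfold faster under other conditions. That evidence is mixed and unexplained, so check any future colour assay against free conjugate.

Your length measurements depend on the number of tubes, which DNA absorbance supplies. Mix 8 µL of stock with 112 µL of deposition buffer and image as usual.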